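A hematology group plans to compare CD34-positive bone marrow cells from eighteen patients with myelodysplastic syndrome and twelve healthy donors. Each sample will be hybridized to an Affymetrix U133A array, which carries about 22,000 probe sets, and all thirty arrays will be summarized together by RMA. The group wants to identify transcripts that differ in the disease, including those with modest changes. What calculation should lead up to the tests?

Begin with a transcript whose abundance is the same in everyone. Its log2 value x should differ from a common reference only by noise. After RMA, however, an array can still read high or low in particular intensity ranges, a skew that is probably technical. For that transcript,

x − r = f(A) + noise,

where r is the reference, A = (x + r)/2, and f is the array's own curve.

Differences in f within a group enlarge the denominator of a t statistic, while differences between groups shift its numerator. Removing even a small f can thus add significant genes or, with no fold-change threshold, take most of them away.

To obtain r, delete the control probe sets and average each of the N remaining rows, omitting its highest and lowest quarters.

To see f, plot M = x − r against A for every array. Also plot the patient mean minus the donor mean against their average. Look for trends that bend away from zero.

To estimate f, use transcripts that behave like the unchanged one, keeping nearly the same rank on every array. You can find them by ranking within arrays and discarding the (N − 5000)/4 rows with the largest rank variance, for four rounds, re-ranking each time. Keep about 5,000, since a few hundred make the curve unstable. On this single set, fit each array's M against A by lowess with span 0.25. Inspect the fit, and widen the span toward 0.5 if intensity coverage is patchy.

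To remove f, interpolate it at every probe set and replace x with x − f(A). This completes global rank-invariant set normalization.

Subtraction flattens the plots by construction, so also compare known disease genes, replicate variance and hit lists across both versions, taking important disagreements to qPCR with external standards. The group should test the adjusted matrix if the initial plots bend and retain the RMA matrix if they do not.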